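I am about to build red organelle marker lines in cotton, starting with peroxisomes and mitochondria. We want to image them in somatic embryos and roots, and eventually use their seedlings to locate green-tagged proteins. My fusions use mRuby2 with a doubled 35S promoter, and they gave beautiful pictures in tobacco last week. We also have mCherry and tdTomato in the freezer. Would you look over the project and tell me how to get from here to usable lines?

Rebuild the fusions with mCherry before you transform. All three reds are bright in tobacco, so those pictures cannot choose among them. In cotton, mRuby2 is weak in callus and barely detectable in somatic embryos. mCherry holds steady. tdTomato is brighter still and best for simple screening, but its doubled size is a drawback in fusions.

Even good callus signal would not settle the matter. Among the greens, G3GFP matches sfGFP and Clover in callus, then pales in embryos while they stay bright from the same vector and promoter. Doubled 35S can be strongly active four months after transformation, so each protein has to prove itself in differentiated tissue.

1. Use transient expression to confirm that the rebuilt fusions work.
2. Regenerate several independent lines per marker, with empty-vector controls. If you want to retain mRuby2 or try another red, carry it beside mCherry with the same backbone, promoter and targeting signal.
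3. Record callus, embryos of equal stage and regenerated organs at one red-channel setting. Subtract the matching control background and express the candidate as a fraction of mCherry. A fraction that shrinks after differentiation in multiple lines points to the variant. Loss of both signals calls for examining the promoter or tissue.
4. Check faint lines by PCR and western blot, since appearance cannot establish that a transgene is missing or silent.
5. Grow the next generation and confirm that red signal segregates with the insert.
6. Infiltrate your green-tagged target into cotyledons of a validated line, and isolate protoplasts two to three days later. Because the marker is already present, expect many more two-color cells than from infiltrating two constructs, though they will still be a minority.

These rankings are qualitative, derive from a single cultivar and may include insertion effects. Step 3 will show whether they hold in yours.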